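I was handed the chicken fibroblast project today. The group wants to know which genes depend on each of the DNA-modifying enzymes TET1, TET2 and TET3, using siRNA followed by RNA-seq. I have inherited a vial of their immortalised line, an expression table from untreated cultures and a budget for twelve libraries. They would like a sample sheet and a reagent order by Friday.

Ordinarily I would put down three replicates per enzyme and three controls, but that assumes this line expresses the whole family. If one member is silent, I will spend a quarter of the budget cataloguing siRNA side effects. I remember that NSD1 is all but missing from HepG2, at around 1% of TBP or below, although it is broadly expressed and has reported phenotypes there. I do not know whether anything similar applies to these fibroblasts.

I will start with the table, scaling each TET to parts per million of the protein-coding sum and setting it beside TBP. Anything under about 1 worries me. A second dataset would help.

The deciding evidence has to come from this vial. I need raw Ct values, reactions without reverse transcriptase, and westerns, all beside chicken cells known to express each gene. That positive control will also tell me whether the antibodies recognise chicken protein.

Friday's sheet will be provisional. If one TET proves undetectable, its three libraries go to a double knockdown of the remaining pair, at matched total siRNA.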